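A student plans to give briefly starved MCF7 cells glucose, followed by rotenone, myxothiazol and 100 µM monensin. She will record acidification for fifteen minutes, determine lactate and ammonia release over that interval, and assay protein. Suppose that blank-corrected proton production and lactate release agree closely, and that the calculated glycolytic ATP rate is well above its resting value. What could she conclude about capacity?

Converting all acid into ATP treats a nonspecific total as the output of one pathway. Such totals run high when other processes add to them. The concern is reasonable with these drugs, which leave even sugar-free MCF7 cells with about 15–18% of the apparent capacity seen with glucose.

For that background to inflate her result, her glucose wells would have to register acid beyond what glycolysis supplies. Converting glucose to lactate releases one proton per lactate, so the matching rates leave no appreciable surplus to explain.

She can therefore use the ordinary conversion of one ATP per proton, divide by protein, and report the result as glycolytic capacity under these conditions, without subtracting any floor.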